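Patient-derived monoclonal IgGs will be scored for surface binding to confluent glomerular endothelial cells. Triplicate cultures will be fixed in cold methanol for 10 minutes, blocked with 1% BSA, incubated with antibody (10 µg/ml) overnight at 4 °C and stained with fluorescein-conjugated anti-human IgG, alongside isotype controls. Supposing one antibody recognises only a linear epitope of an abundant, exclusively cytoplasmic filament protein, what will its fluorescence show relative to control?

Let's follow the antibody. On a living cell, IgG cannot cross the plasma membrane, so a cytoplasmic filament would be invisible. But our first step is ten minutes in cold methanol, which extracts membrane lipids while precipitating proteins in place. For this to mislead us, a good share of the cells would have to become permeable, and here essentially all will. Confluence offers no protection, because the exposed apical membrane is itself stripped.

Could fixation destroy the epitope or wash the target away? That is unlikely, since linear epitopes generally survive methanol and filaments are well retained. We then offer an abundant antigen 10 µg/ml antibody overnight. BSA will not block that specific binding, and the isotype control will stay dim because it does not recognise the filament, making the result look convincing.

So we should see fluorescence well above control, probably as a cytoplasmic filament network, and an intensity score would falsely call this antibody a surface binder. To measure surface binding, we should stain live, unfixed cells at 4 °C, wash, and only then fix, excluding dead cells with a viability dye. A known anti-vimentin antibody should be negative under those conditions and bright after methanol.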